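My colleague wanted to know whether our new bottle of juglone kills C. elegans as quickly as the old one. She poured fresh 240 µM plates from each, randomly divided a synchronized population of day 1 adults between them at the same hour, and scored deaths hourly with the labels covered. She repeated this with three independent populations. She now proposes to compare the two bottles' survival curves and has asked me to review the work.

Day 1 adults can mislead when they serve as the young baseline in an aging comparison. Juglone resistance may climb until about day 3, and even day 12 worms can outlast them. That pattern varies between labs, so aging work needs a pilot with several ages and stressors.

Here, however, both groups came from one population and were exposed simultaneously. Any age effect is shared and cannot explain a difference between bottles. She should proceed with her survival curves, using a log-rank test stratified by replicate and reporting the difference in median survival with its confidence interval.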